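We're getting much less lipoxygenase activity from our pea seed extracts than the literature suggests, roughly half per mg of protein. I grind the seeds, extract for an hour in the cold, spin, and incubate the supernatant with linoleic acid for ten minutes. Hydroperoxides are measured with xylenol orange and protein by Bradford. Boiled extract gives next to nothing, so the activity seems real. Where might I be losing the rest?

My best bet is that the ten-minute endpoint is underestimating the activity you have. Published values are usually initial rates measured at 234 nm or by oxygen uptake, and a twofold gap is easily explained that way. I'd consider these causes in order.

1. The reaction levels off early. Substrate and oxygen run down, and lipoxygenase inactivates itself during turnover. Sample at 0.5, 1, 2, 5 and 10 minutes with your usual extract and five- and twentyfold dilutions. If activity per mg rises with shorter times or dilution, you've found it. Work where the signal is linear with both.

2. The extract consumes the product. Other enzymes, and pea lipoxygenase's own secondary reactions, break down hydroperoxides, which a boiled control won't reveal. Incubate about 10 µM linoleic acid hydroperoxide with live and boiled extract, without substrate. If it disappears in the live one, use shorter, more dilute reactions.

3. The calibration is off. Hydrogen peroxide, cumene hydroperoxide and fatty acid hydroperoxides can give different colour yields, and a cumene curve tends to read your product somewhat low, though not by half. The sample's buffer and pH also change the response, even with strongly acidic reagent. Make standards in your reaction buffer, at the same pH and concentration, plus boiled extract, ideally using linoleic acid hydroperoxide quantified at 234 nm (25,000 per M per cm).

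4. Your conditions differ from the paper's. Match its pH, temperature and substrate concentration. The main pea isoenzymes work best around pH 6 to 7, where fresh linoleate needs a little Tween 20 to disperse. Check the unit definition and protein method too, since Bradford and Lowry can disagree considerably.

5. The starting material is less active. Cultivar and seed age matter, and grinding heat can do damage. Try a second seed lot, grind it cold and assay the same day.

Do the time and dilution series first, alongside a 234 nm or oxygen electrode measurement of the same extract if you can. If linear rates by both methods still give half, the difference is probably real for your peas, and you can report it as such.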